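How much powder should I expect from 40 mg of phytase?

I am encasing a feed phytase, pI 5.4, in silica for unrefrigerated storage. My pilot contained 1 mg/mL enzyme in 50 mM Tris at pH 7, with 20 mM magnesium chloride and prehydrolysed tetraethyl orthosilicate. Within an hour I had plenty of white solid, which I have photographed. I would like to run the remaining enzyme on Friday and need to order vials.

With good capture you would get roughly 100–140 mg, but first assay your pilot's supernatant. Magnesium can produce convincing precipitate while most of the protein stays behind. Simply omitting it may not help, since acidic proteins in Tris at pH 7 can give almost nothing filterable, probably through weak attraction to negatively charged silica.

Your best starting point is 50 mM glycine at pH 7.4, free of Tris and additives, where capture can be close to complete. Keep checking the pH, as glycine hardly holds it.

Glycine has little testing behind it, so confirm it before Friday. Set up 1 mL each in glycine, Tris, and Tris with 20 mM calcium chloride, which is the better fallback salt. Use 1 mg/mL phytase, add your silica precursor at 1:50 and include enzyme-free blanks. Wait an hour, spin at 14,500 × g and wash with water. The captured fraction is 1 − (protein mass in supernatant and wash)/(input mass). Commit your stock to the highest scorer, and assay the filtrate when you collect it.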